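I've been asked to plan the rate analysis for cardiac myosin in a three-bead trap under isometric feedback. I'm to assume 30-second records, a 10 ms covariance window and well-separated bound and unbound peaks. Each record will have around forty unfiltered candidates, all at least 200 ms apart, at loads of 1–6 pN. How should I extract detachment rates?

These lifetimes come from a proxy, and a proxy that falters mid-event turns one long dwell into several short ones. Under feedback, covariance can rise for a few milliseconds without detachment, inflating the rate. That leaves candidates separated by less than twice the window, with force still off baseline, and those need joining.

But my candidates are at least 200 ms apart before any filtering, ten times the 20 ms limit. There are no brief interruptions, and so nothing to join.

I'll take each candidate as one attachment, discard those under the 20 ms dead time, measure force against the relaxed baseline after release, and fit rates against load with the cutoff included.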